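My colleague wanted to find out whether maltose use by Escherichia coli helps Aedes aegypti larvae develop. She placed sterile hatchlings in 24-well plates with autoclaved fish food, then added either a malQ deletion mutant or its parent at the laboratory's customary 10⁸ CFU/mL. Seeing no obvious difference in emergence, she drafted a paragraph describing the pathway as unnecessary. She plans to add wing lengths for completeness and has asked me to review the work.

Calling the pathway unnecessary would confuse success at one heavy dose with having no role. The added cells probably carry enough nutrients from their broth to cover a metabolic defect, and measuring wings would leave that supply untouched. Masking has been seen for fatty acid degradation, but for maltose it is only plausible.

I recommend repeating the comparison at about 10³ CFU/mL, where the bacteria must multiply on the fish food, with 10⁸ alongside. She should wash the cells, confirm doses by plating, keep food equal and include uninoculated wells. If the parent fails at 10³, she should use the lowest dose that works reliably. Five independent replicates of singly housed larvae, scored daily for 14 days, are a reasonable start.

She also needs viable counts from the water over time and from fourth instars, since poor growth or colonisation could explain a deficit. She can then fit the binomial model adult ~ strain * dose + (1 | replicate), with corrected comparisons within each dose. A loss with normal counts warrants complementation. Her paragraph stands only if the low-dose interval excludes a meaningful loss, and it must name the dose and diet.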